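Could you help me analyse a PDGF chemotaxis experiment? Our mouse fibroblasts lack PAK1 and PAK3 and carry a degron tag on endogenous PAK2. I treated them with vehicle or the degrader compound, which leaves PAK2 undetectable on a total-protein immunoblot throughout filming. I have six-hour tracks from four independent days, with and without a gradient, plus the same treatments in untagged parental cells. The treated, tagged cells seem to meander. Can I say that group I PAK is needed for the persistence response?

The standard analysis compares treated cells with vehicle and attributes the difference to lost PAK function. That can fail with kinase inhibitors or kinase-dead mutants, because in fibroblasts the inactive protein appears to accumulate as a scaffold and push PI3K signalling too high. Results vary by lab, and some cancer lines show reduced phospho-AKT, so with those tools you would check phospho-AKT and cortactin rings yourself, then see whether the defect survives PI3K co-inhibition.

Your compound removes the only group I PAK these cells have. No inactive protein remains to accumulate, so the ordinary comparison is appropriate and you don't need a PI3K inhibitor arm.

1. Apply identical tracking rules to every group, excluding dying, dividing and colliding cells without looking at treatment labels.
2. Trim the tracks to one duration and frame interval. Divide each cell's net displacement by its path length to obtain persistence.
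3. Average within each condition on each day. Treat the four days as your replicates.
4. For each treatment and day, subtract persistence without the gradient from persistence with it. This is the gradient response.
5. Subtract the degrader response from the vehicle response within each day, and report the mean difference with its confidence interval.
6. Repeat the calculation for the parental cells. The compound should have little effect there if it acts through tagged PAK2.
7. Examine speed and alignment to the gradient separately, since straightness alone does not tell you how fast or in which direction cells travel.

If the response is lost in the tagged line and preserved in the parent, conclude that these cells need group I PAK for gradient-induced persistence. If it is merely reduced, say that PAK contributes. Word the claim in terms of the protein, because degradation removes its binding and catalytic functions together.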